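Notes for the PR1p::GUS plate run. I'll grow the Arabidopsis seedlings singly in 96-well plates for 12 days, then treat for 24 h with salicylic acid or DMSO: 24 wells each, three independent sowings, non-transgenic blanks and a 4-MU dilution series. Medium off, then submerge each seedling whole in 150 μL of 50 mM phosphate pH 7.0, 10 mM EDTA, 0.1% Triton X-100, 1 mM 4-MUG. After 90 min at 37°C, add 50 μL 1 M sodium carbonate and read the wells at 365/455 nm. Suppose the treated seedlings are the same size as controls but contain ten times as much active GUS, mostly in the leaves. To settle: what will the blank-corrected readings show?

Since nothing gets ground up, I first wonder whether 4-MUG can reach the enzyme and whether 4-MU can get out into the well. A cuticle is a barrier, but 12-day seedlings grown in wells have thin leaves with little wax, and they will spend 90 minutes submerged at 37°C in Triton and EDTA. That is much like the buffer that lets the bulkier X-Gluc reach leaf cells in routine staining. The product is small, soluble and largely uncharged at pH 7, so it crosses membranes readily, and the liquid volume exceeds the tissue volume by tens of times. Trapping would have to be both substantial and different between groups to change the ratio much. I expect a short lag and some loss of absolute signal, mostly shared by the two groups.

Next I ask whether the strong wells could hit a ceiling. Each holds 150 nmol of substrate, and using a tenth of that would give 75 µM 4-MU after stopping, which is already a very bright signal. Depletion therefore seems unlikely to dominate. Very active tissue could outrun substrate entry or exceed the reader's linear range, but nothing given suggests that, and the 4-MU series will reveal the latter.

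I also consider the seedling sitting in the light path. It will absorb and scatter some light, but the plants are the same size and the dye is spread through the liquid, so this should mainly add noise. The non-transgenic blanks cover plant fluorescence, and the final 0.25 M carbonate easily overwhelms the phosphate to make 4-MU fully fluorescent.

I expect the blank-corrected salicylic acid wells to read roughly ten times the DMSO wells, perhaps slightly less, with the exact ratio least precise if the controls sit close to the blank. The assay should work as written.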